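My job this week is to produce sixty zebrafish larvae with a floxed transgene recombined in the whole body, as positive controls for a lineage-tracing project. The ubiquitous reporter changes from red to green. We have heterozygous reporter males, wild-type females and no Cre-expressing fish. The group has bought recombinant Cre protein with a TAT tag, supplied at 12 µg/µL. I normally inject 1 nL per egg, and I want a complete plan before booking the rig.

The amount of protein will decide whether this works. I would ordinarily reach for 50 to 100 pg, but that habit comes from RNA, which is translated repeatedly. Enzyme that I inject is never renewed, which probably explains why so little leaves the reporter visibly unchanged. A driver mother would be my first choice, but we have none.

First, I will set the dose at 1 ng. At 0.5 ng most larvae would be mosaic, so any error should be towards 2 ng. Going to 10 ng would convert essentially all the healthy larvae but lose about half the embryos, and I do not need that.

Second, I will divide dose by volume: 1 ng in 1 nL is 1 µg/µL. After confirming the concentration on the lot sheet, I will add 1 µL of stock to 11 µL of ultrapure water, on ice, on the morning itself.

Third, the carriers needed equal larvae wanted ÷ (healthy fraction × fully converted fraction). That product should be about two thirds, giving ninety carriers, which I will raise to 120 for safety. Only half my eggs will carry the reporter, so I will inject 240.

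Fourth, I will inject directly into the cell before it divides. Filling the chorion will not work, despite the tag. Some siblings will get water alone, and others will stay uninjected.

Fifth, I will score all groups at four days. A larva passes only if it is healthy, uniformly green and free of red, because mosaics show green too. If most are healthy but patchy, I will double the dose. If deaths and deformities clearly exceed those in controls, I will lower it.

These expectations come from a single lot and reporter, and the point between 1 and 10 ng where harm starts is unknown. If eggs allow, I will compare 0.5, 1, 2 and 5 ng and adopt the dose with the best yield.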